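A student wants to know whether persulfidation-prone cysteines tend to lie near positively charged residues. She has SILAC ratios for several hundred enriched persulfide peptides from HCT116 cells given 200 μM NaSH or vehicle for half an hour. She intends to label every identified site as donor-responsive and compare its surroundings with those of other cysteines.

1. How does a peptide come to be on her list?

Enrichment recovers persulfides from both cultures, including the many present without treatment. Only an increased ratio over vehicle indicates induction. A short NaSH pulse can leave nearly all ratios unchanged, so her analysis might merely describe basal sites on abundant proteins.

2. What must she establish before examining neighboring residues?

She needs a treatment that demonstrably raises sites. She should pilot NaSH against vehicle alongside 200 μM Na₂S₄ for 30 minutes, dividing ratios by the median ratio of non-cysteine input peptides. Polysulfide, like hours of slow-release donor, can raise most quantified sites. If only Na₂S₄ works, she should define susceptible sites from replicated Na₂S₄ treatments. If both are flat, she should troubleshoot the assay.

3. Would flat NaSH ratios mean that sulfide never induces persulfidation?

They would not, because findings vary among laboratories. Sulfide salts can increase total persulfidation in other cells after 1 to 24 hours, and the reason for the contrast is untested. She can check by measuring total signal in identically treated cultures.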